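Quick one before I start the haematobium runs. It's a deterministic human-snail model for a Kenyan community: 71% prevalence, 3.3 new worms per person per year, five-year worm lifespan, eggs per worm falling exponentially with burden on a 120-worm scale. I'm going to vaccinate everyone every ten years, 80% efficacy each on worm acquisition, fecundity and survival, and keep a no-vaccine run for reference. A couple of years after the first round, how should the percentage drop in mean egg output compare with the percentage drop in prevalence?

The baseline burden is roughly 3.3 × 5, or 16.5 worms per person. Assuming a negative binomial distribution, 71% prevalence implies strong aggregation, with k near 0.3. If the survival effect cuts lifespan to one year and protection persists, mean burden falls to roughly 2.8 worms after two years, or slightly lower with reduced snail infection. Combined with 80% lower fecundity, that leaves about 3.4% of baseline egg output before allowing for crowding.

Relief from crowding could offset this, because surviving worms each lay more eggs. However, these burdens are well below the 120-worm scale. The rebound is roughly 12% if calculated at the mean burden, or 50% if averaged over the aggregated distribution. Erasing the gap with prevalence would take a rebound of about twentyfold, so crowding cannot plausibly change the comparison.

Mean egg output should therefore fall much further than prevalence. Against the no-vaccine run, rough estimates are a 95% drop in eggs and a 30% relative drop in prevalence, from 71% to about 50%, because most infected people lose worms without losing them all. Waning protection would shrink both drops, and defining prevalence by detectable eggs would narrow the gap, but the ordering should hold.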